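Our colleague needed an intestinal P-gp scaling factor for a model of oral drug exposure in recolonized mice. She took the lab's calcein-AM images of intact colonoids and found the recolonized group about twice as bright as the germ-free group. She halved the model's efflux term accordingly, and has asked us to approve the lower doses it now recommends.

Those doses should wait, because the adjustment could point the wrong way. Colonization can boost both P-gp and the carboxylesterases that make calcein fluorescent, and apical-in colonoids keep what they export. Doubled brightness is therefore compatible with increased efflux.

Leave the factor undetermined until she measures bidirectional digoxin transport across tight monolayers from each mouse, with and without tariquidar. She should divide basolateral-to-apical by apical-to-basolateral permeability, confirm that inhibition moves the ratio toward one, and fit the efflux term to the inhibitor-sensitive transport.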